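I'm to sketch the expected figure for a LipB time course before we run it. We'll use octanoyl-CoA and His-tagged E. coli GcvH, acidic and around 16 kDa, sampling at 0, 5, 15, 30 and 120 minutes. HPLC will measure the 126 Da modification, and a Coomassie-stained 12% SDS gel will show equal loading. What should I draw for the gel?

Drawing five identical bands would assume that position follows mass. That is unsafe for small acidic proteins, whose poor binding of SDS loosens the connection. If I expected GcvH to stay put, I could mistake a fading starting band for uneven loading or protein loss.

The known behaviour, still unexplained, is that octanoylated GcvH outruns the apo form on this gel, separating more clearly than on a 12% native one. So I'll draw an upper band that weakens as a lower band strengthens.

We should quench the gel aliquots in SDS loading buffer, to 1×, and include apo and no-enzyme controls. Loading must be judged from both bands together. After calibration with known mixtures, the gel can also give the fraction modified, as lower / (upper + lower), since the bottom band of the pair is product.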